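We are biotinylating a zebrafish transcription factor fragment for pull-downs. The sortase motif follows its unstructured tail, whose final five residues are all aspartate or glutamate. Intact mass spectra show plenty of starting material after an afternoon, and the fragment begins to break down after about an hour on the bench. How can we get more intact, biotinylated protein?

Reclone with a ten-residue glycine-serine spacer between the tail and the motif. Your acidic run is the likely obstacle, since such residues can slow sortase even when the chain is unstructured. One glycine would keep the fragment closer to native, but it needs around four hours at room temperature, which your protein cannot tolerate. The longer spacer can finish in about half an hour with a large excess of partner. Few proteins support these estimates, so follow a small reaction by mass, using your actual biotin peptide concentration, before scaling up.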